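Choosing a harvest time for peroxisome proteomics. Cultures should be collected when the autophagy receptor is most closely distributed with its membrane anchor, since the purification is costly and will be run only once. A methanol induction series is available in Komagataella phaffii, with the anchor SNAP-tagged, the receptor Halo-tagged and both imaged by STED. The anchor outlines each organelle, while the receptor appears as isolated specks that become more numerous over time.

Picking the highest correlation from this series could simply select the hour with the most receptor. Sparse STED specks largely reflect chance detection. Observed r is roughly true r × √(q1 × q2), where each q is the real fraction of a channel's profile variance, so r can climb with expression alone.

1. Repeat the series with Halo and silicon rhodamine on the anchor, imaged by STED. Halo generally labels more densely than SNAP, giving a better contour.
2. Record the receptor as a GFP fusion in confocal mode, before STED, to gather more signal per resolved spot. Keep the specks as evidence of location only.
3. Test the earliest, dimmest sample first, because the advantage of GFP is based on signal quality rather than a measured bias.
4. Check registration, calculate Pearson's r along each contour and compare it with circularly shifted profiles to assess chance.
5. Compare similarly sized organelles and assess contacts separately, because later clusters can inflate r.
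6. Choose the harvest time from r and receptor intensity together. Dim samples remain inconclusive, and the comparison holds only at confocal resolution.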